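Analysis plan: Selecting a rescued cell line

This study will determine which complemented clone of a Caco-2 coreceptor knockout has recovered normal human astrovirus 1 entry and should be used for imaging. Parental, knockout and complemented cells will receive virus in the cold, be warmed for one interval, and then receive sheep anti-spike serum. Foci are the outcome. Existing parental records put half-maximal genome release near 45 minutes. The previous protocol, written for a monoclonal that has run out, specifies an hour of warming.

The stopping antibody has changed, so neither existing time applies. Half-escape from serum can take roughly two hours, well beyond genome release, even though internalization comes first. At one hour, low parental counts could blur the difference between full and failed rescue. Sera are not always slow, since metapneumovirus can largely escape within ten minutes, so the interval will be measured directly.

Parental cells will receive the sheep serum, at a fixed dilution, duration and temperature, after 0, 30, 60, 120, 180 and 240 minutes. Time zero must yield almost no foci. The escaped fraction is defined as foci with antibody divided by foci without it. Earlier samples will be added if the first warmed point exceeds 0.5, and later ones if counts are still increasing.

All lines will be compared at the interpolated 0.5 time, each against its own antibody-free wells. The clone closest to parental will be selected, provided the knockout is clearly lower. Confirmation will use fold changes in neutral red half-time. Half-times from different assays will not be subtracted.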